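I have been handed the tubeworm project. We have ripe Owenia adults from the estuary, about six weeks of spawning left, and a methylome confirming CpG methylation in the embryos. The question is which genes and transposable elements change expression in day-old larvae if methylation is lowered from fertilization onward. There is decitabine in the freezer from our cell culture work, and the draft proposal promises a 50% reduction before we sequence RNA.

I cannot trust either the drug or the promise. Cytidine analogs behave differently even among annelids. In Owenia, decitabine stops the first division, and 5-azacytidine disrupts development without detectable demethylation. Zebularine near 50 µM is usable, but I should expect to lose only a few percent. Chasing 50% would push me toward lethal doses.

First I will split each spawning among several inhibitors and matched solvent controls. Zebularine goes in at 10, 25, 50 and 100 µM. I will also include the non-nucleoside GSK-3484862 at around 5 µM. It removes most methylation in Nematostella without obvious defects, but it still needs testing in annelids.

I will score first cleavage, gastrulation, survival, size, gut, ciliary band, apical organ and chaetae. Arrested or disorganized embryos get a different column from stunted larvae with a proper body plan.

Appearance cannot tell me whether methylation fell, so the essential measurement is shallow enzymatic methyl sequencing of at least three independent crosses, with conversion controls. I will divide methylated CpG calls by all CpG calls, subtract treated from paired control, and report the loss both in points and relative to the control.

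My treatment will be the lowest dose that lowers methylation consistently and preserves gastrulation and patterning. Small, immature larvae are acceptable. Its mean loss, d, and the standard deviation of paired differences, s, give about 8(s/d)² + 2 crosses for 80% power. If s equals d, I need ten before the season ends.

In the main run I will confirm the loss globally, because analogs cause scattered loss that may produce no significant regions. I will check whether responding loci were methylated in controls, and suspect indirect effects where they were not. Intergenic transposons get counted apart from copies that could reflect host gene transcription.

Even then, attributing the changes to demethylation will take independent evidence, such as genetic disruption. Today I will rewrite that promise.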